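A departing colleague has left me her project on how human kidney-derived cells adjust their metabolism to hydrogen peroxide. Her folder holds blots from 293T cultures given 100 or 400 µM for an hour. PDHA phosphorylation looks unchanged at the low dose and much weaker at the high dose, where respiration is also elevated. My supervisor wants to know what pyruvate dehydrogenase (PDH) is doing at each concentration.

Most people would quantify the bands and report no effect at the low dose and activation at the high one. I expect inhibition, possibly at both. Reversible oxidation of DLAT at Cys488, Cys586 and Cys618 can restrain PDH regardless of phosphorylation, and extra respiration can come from glutamine.

My first and most important job is to measure activity itself. I will fix cell density and exposure time, since most added peroxide can disappear in thirty minutes. Then I will isolate mitochondria with phosphatase inhibitors and compare protein-normalized rates against untreated cells. Reductants must stay out of these buffers, or I could wipe out the effect.

Alongside that, I will examine DLAT. I will cap free thiols with N-ethylmaleimide during lysis, reduce the oxidized ones with DTT, and tag them with PEG-maleimide, clearing excess reagent between steps. The DLAT blot should show up to three shifted bands that are missing from a control without DTT. I will divide their intensities by that lane's unshifted band. A species near 210 kDa on a nonreducing gel would support disulfides between molecules.

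Next comes the cause. If dichloroacetate leaves the deficit intact, phosphorylation is an unlikely explanation. Recovery with Trolox would point toward oxidation, though Trolox can lower phosphorylation too. The best test is replacing DLAT with the triple cysteine-to-serine mutant, which should withstand peroxide, whereas single substitutions protect only partly. Each line needs its own untreated reference because the triple mutant starts with higher activity.

Finally, I will pulse with carbon-13 glucose for five to ten minutes and calculate labeled citrate over labeled pyruvate. I will also redo her respiration runs with and without a glutaminase inhibitor, expecting blockade to reverse the rise.

The mutant evidence rests on one cell line, and results elsewhere are inconsistent. Until I have checked our cultures, I will tell my supervisor that activity is unmeasured and may have decreased.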